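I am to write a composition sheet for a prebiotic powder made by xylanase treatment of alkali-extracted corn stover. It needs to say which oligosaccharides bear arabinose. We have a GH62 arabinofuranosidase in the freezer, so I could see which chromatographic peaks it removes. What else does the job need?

Above all, I need a separate GH51 digest. In grass xylan fragments, one GH62, and possibly others, leaves single arabinoses whose neighbouring xylose bears arabinose or, in one known arrangement, methylglucuronic acid. A GH51 is known to remove them. I'll run each enzyme at 2 μM for 24 h at 21 °C, beside a blank. Other groups' results are mixed, so known fragments with isolated and adjacent arabinoses must show me that contrast before I infer spacing. I'll order the GH51 and standards today, and count peaks cleaved by either enzyme as arabinosylated.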